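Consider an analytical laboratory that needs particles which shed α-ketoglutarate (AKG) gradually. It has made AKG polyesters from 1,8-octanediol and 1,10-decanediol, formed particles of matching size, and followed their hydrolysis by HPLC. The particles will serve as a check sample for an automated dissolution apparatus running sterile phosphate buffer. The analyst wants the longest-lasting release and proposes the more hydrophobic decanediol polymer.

Selecting a diol for slow hydrolysis causes trouble when the particles meet living cells. Pre-osteoblasts engulf them, and the decanediol polyester can suppress the differentiation that the octanediol version promotes, probably partly through diol toxicity. This check sample only ever meets buffer, so release rate is the proper criterion.

Plot cumulative AKG release against time for replicate vessels, correcting for the volume withdrawn. If the decanediol curve is slower, reproducible and above the quantification limit at each sampling time, adopt that polymer as proposed.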